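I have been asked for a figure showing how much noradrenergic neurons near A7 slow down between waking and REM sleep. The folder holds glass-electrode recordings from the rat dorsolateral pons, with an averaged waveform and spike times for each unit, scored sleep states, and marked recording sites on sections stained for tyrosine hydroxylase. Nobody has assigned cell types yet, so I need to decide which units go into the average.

I must first sort the units by how late the trough falls relative to the first phase. With every waveform filtered at 0.3–3 kHz and its main peak upward, I will measure from onset to the baseline crossing after the peak (D2) and from onset to the following trough (D3). Units with D3/D2 above about 1.7 are my candidates, while ordinary ones should sit near 1.5.

Picking broad spikes would admit ordinary cells whose phases are all stretched, and any that fire during REM would distort my figure. Division cancels that stretching. Demanding a notch could discard most of the cells I want, and picking REM-silent cells would assume my answer.

The cutoff has not been independently validated, so I will hide the sleep data and move it to the gap in my ratio histogram. Without a gap, I will not force two groups. Only candidates recorded among tyrosine hydroxylase-positive neurons will enter the figure, labeled as putative noradrenergic. Then I will redraw it with borderline units reassigned to see whether the slowing holds.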